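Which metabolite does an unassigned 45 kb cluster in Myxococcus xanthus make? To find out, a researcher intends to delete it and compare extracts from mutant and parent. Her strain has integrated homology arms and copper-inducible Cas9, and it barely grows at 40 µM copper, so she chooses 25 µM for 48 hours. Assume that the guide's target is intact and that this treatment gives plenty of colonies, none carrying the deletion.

**1. Would this show that the guide is useless?**
No. Some guides that yield nothing during long, gentle induction give deletions after a short pulse far above the growth limit, probably because it provides more Cas9 without prolonged damage. This is known only from sparse results at the myxovirescin cluster, so her own locus needs testing.

**2. How should she test it?**
She should grow a preculture without copper and give one portion 200 µM for one generation, about 4 hours. A second portion stays uninduced, and a third gets her original treatment. She should plate generously without copper, count viable cells, and screen about 300 colonies from each by PCR. A rescue of 1–2% would mean only three to six positives, so she should repeat the comparison to guard against chance.

**3. What should she do with each possible outcome?**
If survivors are scarce, she should reduce the dose or the time. If they are plentiful but all unedited, she should change the guide. If the pulse gives confirmed deletions, she should keep the guide and compare those mutants' extracts with the parent's.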